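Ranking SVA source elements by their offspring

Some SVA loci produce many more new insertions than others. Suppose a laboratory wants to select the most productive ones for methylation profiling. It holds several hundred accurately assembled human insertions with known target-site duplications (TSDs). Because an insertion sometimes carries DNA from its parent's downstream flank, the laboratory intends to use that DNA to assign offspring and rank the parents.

The ranking depends on which transductions are counted. A 30 bp minimum hides sources whose offspring carry only the parental TSD, sometimes just 9 bp. A unique-mapping rule can penalize prolific sources, since their offspring in the reference create additional hits.

Retain every non-SVA segment before the downstream TSD, disregarding poly(A) and isolated tail substitutions. For short segments, align the entire insertion to candidate parents sharing its subfamily and variants. Assign it when the extra bases continue into a parent's flank directly after the tail, starting with that parent's TSD. Use unrelated SVA flanks to gauge accidental matching, and leave unmatched segments unresolved.

Map longer segments without repeat masking. A hit that ends in poly(A), or shares one TSD pair with an SVA, is probably a sibling and should not receive credit as the origin. Look upstream of the remaining locus for the source, keeping a clear origin even if no source is found.

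Finally, count offspring per origin with and without short calls. The ranking reflects only offspring that carry a traceable segment.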